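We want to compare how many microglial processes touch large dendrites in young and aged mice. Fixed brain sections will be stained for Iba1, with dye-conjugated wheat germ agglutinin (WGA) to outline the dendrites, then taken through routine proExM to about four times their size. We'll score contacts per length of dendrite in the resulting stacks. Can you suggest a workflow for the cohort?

Secure the dendrite outlines first, because every count depends on them. Routine anchoring preserves WGA signal poorly in expanded mouse brain, even after brilliant staining. For brighter signal, use biotinylated WGA, add streptavidin acrylamide before gelling, and apply biotin dye after digestion.

Labs get differing results, and evidence for dendrite tracing is limited. Try tracing in neighboring sections prepared your way, this way, and this way without WGA, imaged identically. Keep yours if it suffices. If it is too faint and this clearly beats both others, with traceable dendrites, switch for both age groups.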